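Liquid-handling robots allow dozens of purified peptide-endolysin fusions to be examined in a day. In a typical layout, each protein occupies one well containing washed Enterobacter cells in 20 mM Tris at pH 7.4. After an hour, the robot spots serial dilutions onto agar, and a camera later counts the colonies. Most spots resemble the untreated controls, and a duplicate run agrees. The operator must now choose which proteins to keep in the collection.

Give every protein four conditions and several sampling times before discarding any. Program 20 mM Tris and 20 mM HEPES at both pH 7.4 and pH 8.0, adjusted at 37°C, with roughly a million CFU/mL. Include volume-matched storage-buffer controls for each condition. Incubate at 37°C, and have the robot neutralize and spot samples at 0, 1, 3, 6 and 12 hours.

These extra wells reveal what duplicate runs cannot. A fusion that is silent in Tris at pH 7.4 will be reproducibly silent there, although it may kill strongly in HEPES or after several hours at pH 8.0. Too few enzymes have been characterized to predict which will respond, so all must receive the same panel.

Score each well as log10(control CFU/treated CFU), matching buffer, pH and time. Assign blank spots the detection limit, and omit conditions with dying controls. Retain proteins that pass a preset cutoff in three independent cultures as conditionally active, pending application tests. Remove those that never respond, recording what was tested.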